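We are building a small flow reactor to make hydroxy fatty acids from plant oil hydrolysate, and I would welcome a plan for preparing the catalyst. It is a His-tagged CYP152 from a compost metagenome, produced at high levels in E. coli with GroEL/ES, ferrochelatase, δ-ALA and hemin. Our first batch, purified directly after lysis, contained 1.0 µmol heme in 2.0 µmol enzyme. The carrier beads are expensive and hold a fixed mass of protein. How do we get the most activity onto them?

Half of your bead capacity would currently go to protein with no heme. A richly supplemented culture can still leave that much unfilled, and nickel resin captures both forms by the same tag. The most useful change is **a 16-hour hemin incubation of the cleared extract, ahead of any chromatography**.

**Prepare the extract.** Use a pH 8.0 lysis buffer of 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole. Centrifuge the lysate, add polyethylenimine to 0.1% (v/v) to drop out nucleic acids, and centrifuge once more, saving the supernatant.

**Load the enzyme.** Assay all the protein in that supernatant and allow 0.02 mg hemin for each milligram. Thus 100 mL at 22 mg/mL requires 44 mg. Customary handling is to make a fresh solution in minimal dilute NaOH, stir it in drop by drop, and confirm that the pH has held. Leave the mixture for the full 16 hours. Gentle rocking in a dark cold room is a sensible, though untested, choice.

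**Purify it.** Spin off the precipitate and apply the liquid to Ni-NTA. Use 50 mM imidazole for washing and 250 mM for elution, then desalt into 50 mM sodium phosphate with 300 mM NaCl at pH 7.5. Unbound hemin is removed along the way.

**Check it before coupling.** Obtain the molar ratio of heme to enzyme from pyridine hemochromagen and Bradford assays. The spectrum should have peaks near 415-416, 536 and 571 nm. Adsorbed hemin can flatter the ratio, so also measure turnover per heme and look for a shift toward 390 nm on adding fatty acid.

A reasonable expectation is 75% loading and about half again as much holoenzyme per liter, with no benefit from repeating the treatment. However, experience covers few enzymes, and equal activity per heme has not been established. Carry an untreated sample through purification, and compare its occupancy and total activity before committing your beads.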